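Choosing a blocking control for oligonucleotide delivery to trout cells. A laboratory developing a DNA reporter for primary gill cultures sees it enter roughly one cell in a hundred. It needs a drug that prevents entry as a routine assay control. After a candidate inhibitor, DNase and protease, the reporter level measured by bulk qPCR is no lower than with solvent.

The usual first move is to raise the dose, but this may worsen matters. Injury can let reporter into ordinary cells, where stripping may miss it. When competent cells are this scarce, 1% leakage can cancel a complete block, and heavier damage can lift the reading manyfold.

1. Image protease-treated cultures confocally to find f, the fraction with labeled reporter inside.
2. Test a dilution series of several inhibitors, supplying an impermeant stain together with the reporter. Choices that work in other cells may fail here.
3. Score d, the added fraction of stained cells, and k, their reporter brightness relative to natural takers.
4. Calculate kd/f, the approximate amount leakage adds to the drug-to-solvent ratio. Accept only conditions where it is a small part of the intended drop, or sort unstained cells before extraction.
5. Repeat the qPCR, and confirm any decrease with an independent inhibitor.

These precautions are inferred from sparse observations in tumor cells. Check them in your cultures by seeing whether reporter-positive counts and copy numbers fall together.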